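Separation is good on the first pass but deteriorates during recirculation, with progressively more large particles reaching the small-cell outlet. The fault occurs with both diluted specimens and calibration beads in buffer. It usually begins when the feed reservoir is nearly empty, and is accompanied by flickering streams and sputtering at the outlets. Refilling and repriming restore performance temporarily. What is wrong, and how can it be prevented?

The pump is almost certainly drawing in air as the reservoir runs low. Bubbles disturb the flow that focuses the particles and lodge at the outlets, changing the split and sending large particles the wrong way. That explains the sputtering, the failure with plain beads and the recovery after repriming.

Use a narrow conical reservoir, secure the intake near the bottom, and stop at a marked level comfortably above where the trouble starts. Submerge the return line, away from the intake, so that it cannot splash bubbles into the feed. If you need to keep washing, add buffer as fast as you withdraw fluid. To recover the last of a sample, chase it with buffer before the intake is exposed.

Prime with degassed, room-temperature buffer, and return both outlets to the feed until the streams are steady. If air gets in, change collection tubes, reprime and rerun the affected fraction.

To confirm the cause, recirculate beads with both outlets returning to a well-filled reservoir for longer than a normal run. Separation should hold. If bubbles still appear, trace them upstream, reseat the fittings on the suction side and replace any worn pump tubing, then add a bubble trap if needed. If separation still fades in normal runs without bubbles, the feed is probably becoming too concentrated, so dilute it or stop earlier.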